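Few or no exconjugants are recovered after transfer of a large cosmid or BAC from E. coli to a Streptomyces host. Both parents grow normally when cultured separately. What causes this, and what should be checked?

The likeliest cause is that large constructs transfer inefficiently and offer more targets for restriction, so an ordinary mating falls below detection. Run the empty vector and the large construct side by side into your host and into S. lividans.

If only your host gives trouble, suspect restriction or mating conditions. Use a nonmethylating donor such as ET12567/pUZ8002, harvested at OD600 0.4 to 0.6 and washed free of antibiotics. Plate with 10⁸ to 10⁹ spores on soya flour mannitol agar with 10 to 20 mM MgCl₂, and overlay after 16 to 20 hours. If even the empty vector fails in a host with no established protocol, compare casein starch agar, since a medium can support growth yet give no exconjugants. Also try S17-1, which can be the better donor if the host accepts methylated DNA.

If the large construct fails in both hosts, suspect the donor or clone. Digest DNA from the actual donor culture to look for deletions, and confirm oriT, the marker and an integrase or homology region. Plain SuperCos1 clones lack oriT. Use fresh transformants grown at 30°C with selection for the helper, or try triparental mating with ET12567/pUB307.

If the empty vector works well in your host and the construct enters only S. lividans, the insert may be toxic, which a version lacking the suspect genes will test. If everything fails, replace the donor and check the overlay.

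Scale up to ten plates and wait two weeks before falling back on protoplast transformation or another host. Check exconjugants by PCR at several points across the insert, because survivors can carry deletions.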